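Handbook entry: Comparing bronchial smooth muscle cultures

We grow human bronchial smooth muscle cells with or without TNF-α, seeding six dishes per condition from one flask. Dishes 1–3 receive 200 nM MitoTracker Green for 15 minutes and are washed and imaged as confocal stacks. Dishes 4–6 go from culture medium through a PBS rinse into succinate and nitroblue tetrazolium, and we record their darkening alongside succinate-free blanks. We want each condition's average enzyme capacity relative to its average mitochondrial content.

The usual approach is to divide activity by dye-measured mitochondrial volume, and its flaw appears when the assayed cells were stained first. MitoTracker Green can lower maximal succinate dehydrogenase activity even after extensive washing. Here, dishes 4–6 never receive dye, so proceed as usual.

1. Fit optical density (OD) at 570 nm over the linear period, about eight minutes, because a later plateau would flatten the slope. Exclude the nucleus, which contains no mitochondria.
2. Subtract the succinate-free slope to remove background reduction.
3. Calculate the rate as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Optical slice thickness serves as path length, so confirm that OD scales with it.
4. Deconvolve and threshold the stacks from dishes 1–3 to define the mitochondria. Divide mitochondrial volume by cell volume to allow for cell size.
5. Divide each condition's mean rate by its mean volume density. Report this as a population value, because the two measurements come from different cells.

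That answers the question, and the rates need no correction.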